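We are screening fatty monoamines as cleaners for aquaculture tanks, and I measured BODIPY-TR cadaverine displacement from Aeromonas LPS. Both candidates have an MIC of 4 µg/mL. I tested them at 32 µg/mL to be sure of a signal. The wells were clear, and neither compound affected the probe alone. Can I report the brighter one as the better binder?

Not yet, because at eight times the MIC the order could be reversed. These amphiphiles can lose signal from approximately twice the MIC, probably as liberated dye crowds into micelles of amine and LPS. Those need not cloud a well and cannot form in your control.

Repeat at 0.5, 1, 2 and 4 µg/mL, since even 1 may give plenty of signal. The explanation is unproven and your LPS may behave differently, so add 8 and 16 to look for a downturn. Compare equal molar doses only where both responses are increasing.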